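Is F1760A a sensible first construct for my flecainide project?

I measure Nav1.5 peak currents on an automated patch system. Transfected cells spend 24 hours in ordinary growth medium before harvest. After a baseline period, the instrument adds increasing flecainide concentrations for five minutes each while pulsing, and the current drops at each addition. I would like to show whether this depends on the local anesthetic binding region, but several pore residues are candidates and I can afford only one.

Best answer: Your flecainide arrives after the recording has begun, and each cell loses current within minutes. That identifies the effect as acute block, so F1760A is the right first construct.

The choice changes when a drug is left in the culture for many hours and current is increased after its removal. With mexiletine, that chaperone-like response remains in F1760A but vanishes in Y1767A, making the usual mutant misleading on its own. Your 24 hours of culture involve no drug, so that concern does not apply.

1. Make F1760A and verify the coding region. Transfect it alongside wild type on several independent days, and put both on each plate.
2. Measure drug-free availability for both constructs. Choose a holding potential that makes both fully available, because a gating shift can change apparent potency.
3. Check voltage control. Compensate series resistance and reduce external sodium if the currents are too large.
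4. Use identical pulse durations and frequencies throughout. This matters greatly for flecainide, whose block builds with repeated channel opening. Let the response settle at each concentration.
5. Include wells that receive only vehicle on the same schedule. Divide each treated cell's fraction of baseline current by the corresponding vehicle fraction to correct for rundown.
6. Fit the remaining fraction to f = 1/[1 + (C/IC50)^h], where C is concentration and h is the Hill coefficient. If the mutant never reaches half block, report a lower bound for its IC50.
7. Compare log IC50 between constructs, accounting for transfection day, and report the fold shift with a confidence interval.

A clearly higher IC50 in F1760A supports dependence on the local anesthetic region. Some block at high concentrations is to be expected, since removing one contact need not eliminate binding.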